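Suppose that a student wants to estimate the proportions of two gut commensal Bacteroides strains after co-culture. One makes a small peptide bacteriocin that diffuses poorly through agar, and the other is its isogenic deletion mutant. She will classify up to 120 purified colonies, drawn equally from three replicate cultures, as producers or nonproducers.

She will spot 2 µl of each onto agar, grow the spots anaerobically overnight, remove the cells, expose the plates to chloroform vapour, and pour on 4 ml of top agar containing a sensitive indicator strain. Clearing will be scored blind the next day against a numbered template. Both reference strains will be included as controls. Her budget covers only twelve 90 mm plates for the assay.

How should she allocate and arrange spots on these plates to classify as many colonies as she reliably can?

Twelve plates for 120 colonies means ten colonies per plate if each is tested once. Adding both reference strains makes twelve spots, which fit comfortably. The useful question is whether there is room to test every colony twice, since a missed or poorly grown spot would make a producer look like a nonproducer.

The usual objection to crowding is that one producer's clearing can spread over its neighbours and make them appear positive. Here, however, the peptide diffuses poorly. Before taking that as permission to crowd the plate, we should ask what happens during the pour. A peptide that barely moves into agar may sit on top of it, and flowing overlay could drag it well away from its source. The risk is irregular streaks and distant patches whose reach has nothing to do with halo width. Packing in duplicates would put more producers upstream of more nonproducers, so even two positive readings could mislead.

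The spare capacity is better spent on separate retests, and failed spots can simply be noted before the cells are removed. She should start with 72 colonies, four from each culture on each of six plates, spread evenly with both controls. After pouring from a marked point, she should inspect each entire lawn and make provisional calls, leaving unresolved any footprint that shares a streak or lies among stray patches. The remaining six plates go first to those colonies, one per plate, and only then to new ones. Any she cannot resolve should be counted both ways to bound the proportions.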